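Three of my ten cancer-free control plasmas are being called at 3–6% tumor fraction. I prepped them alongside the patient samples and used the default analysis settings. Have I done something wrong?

Probably not. Assuming this is ichorCNA, the defaults can fit coverage noise as a few percent tumor. I'd check in this order:

1. Look at the three genome plots. Shallow waves or shared calls, especially on chromosome 19, suggest artifact. Rerun everything with normal starts of 0.95, 0.99 and 0.995, ploidy 2, maxCN 3, autosomes only and no subclones. Use a panel of normals from your controls, leaving out the one being tested.
2. Check for low read counts or MAD above 0.15, and resequence or remake those libraries.
3. Compare any clean, arm-level changes with patients from that batch. A match suggests contamination or a swap, so re-extract.

If a unique change persists, test that donor's leukocytes for mosaicism. Even after tuning, estimates sometimes plateau near 5%, and controls can understate this floor, so also check patient samples independently known to have low burden. Until you know your floor, treat patient calls up to 6% as uncertain.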